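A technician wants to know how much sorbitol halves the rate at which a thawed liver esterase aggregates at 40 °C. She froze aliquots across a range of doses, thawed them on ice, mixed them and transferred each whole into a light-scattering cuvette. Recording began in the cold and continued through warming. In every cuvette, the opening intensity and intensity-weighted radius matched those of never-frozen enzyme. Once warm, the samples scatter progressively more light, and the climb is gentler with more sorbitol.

Most people would fit the initial slopes against dose, and here that is right. The reason follows from how the signal arises.

For small particles, scattering is proportional to mass concentration times weight-average particle mass. Clustering therefore raises the signal, and a slope reports only the change occurring during observation. This becomes misleading when freezing has already precipitated the protein, because aggregates that have stopped growing also give a slope of zero.

Such aggregates would dominate the first reading, however. Her whole, mixed samples began with the intensity and radius of never-frozen enzyme, so the aggregation she cares about starts on the record.

She can take the initial slope v once each cuvette reaches 40 °C and divide it by the sorbitol-free slope v₀. This ratio equals one without additive and falls toward zero with increasing inhibition, which suggests the empirical curve v/v₀ = 1/[1 + (L/L₅₀)^h], with dose L and steepness h. Setting L = L₅₀ gives one half, so the fitted L₅₀ is the concentration she should report.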